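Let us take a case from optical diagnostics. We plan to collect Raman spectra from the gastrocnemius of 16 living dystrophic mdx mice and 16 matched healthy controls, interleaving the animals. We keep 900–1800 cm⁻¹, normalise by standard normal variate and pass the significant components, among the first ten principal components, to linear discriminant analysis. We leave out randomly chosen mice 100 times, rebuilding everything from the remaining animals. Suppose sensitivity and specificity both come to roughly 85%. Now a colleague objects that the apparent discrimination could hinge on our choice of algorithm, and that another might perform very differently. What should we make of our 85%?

The objection would matter most if the classifier were exploiting quirks of a small dataset. Here, whole mice are held out and the entire model, including component selection, is rebuilt without them. Spectra from a test animal therefore cannot inform its own classification, and interleaving guards against instrument drift masquerading as disease. Another algorithm doing worse would not erase the predictive information that this one found.

A large difference is also unlikely among sensible methods. Dystrophic muscle undergoes necrosis, regeneration, inflammation and fibrosis, which alter many Raman bands together. Such correlated changes usually appear in the leading principal components, and partial least squares discrimination or a linear support vector machine would draw on much the same variation. With only 32 animals, more flexible methods have little opportunity to learn a better boundary. Differences of roughly a few percentage points are plausible, whereas a collapse towards 50% is not expected.

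The larger uncertainty is the number of mice. With 16 per group, one animal represents about six percentage points, and the 95% uncertainty on sensitivity or specificity is roughly 15 to 20 points, wider on the low side. Repeating the split 100 times does not add animals.

The 85% should stand as a reasonable cross-validated estimate of how well this procedure distinguishes mdx from healthy muscle under these conditions. Running one or two prespecified alternatives on the same splits would answer the colleague and will probably give similar figures. All should be reported, with the original analysis kept as the primary result.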